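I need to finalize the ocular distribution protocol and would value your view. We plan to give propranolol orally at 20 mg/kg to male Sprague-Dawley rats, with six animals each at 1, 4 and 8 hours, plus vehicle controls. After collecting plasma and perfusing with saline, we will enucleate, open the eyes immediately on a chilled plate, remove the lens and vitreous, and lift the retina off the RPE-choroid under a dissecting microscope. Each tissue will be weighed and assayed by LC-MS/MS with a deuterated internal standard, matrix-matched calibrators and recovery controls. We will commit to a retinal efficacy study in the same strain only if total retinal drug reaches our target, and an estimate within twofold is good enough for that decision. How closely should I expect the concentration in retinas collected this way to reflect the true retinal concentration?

Propranolol is a lipophilic base that binds strongly to melanin, so in a pigmented eye a little RPE-choroid stuck to the retina could carry enough drug to inflate the result badly. Your Sprague-Dawley rats are albino, however, and lack that reservoir. If adhering tissue made up 5% of the sample and held three times the retinal concentration, the error would be only 10%. Since the efficacy study uses the same strain, pigmentation doesn't complicate the decision either.

The saline perfusion clears blood, but it also supplies drug-free fluid into which a permeable compound can escape. Here propranolol's extensive partitioning into membranes and acidic compartments helps you. Only a small fraction is free at any moment, so I would expect an ordinary brief perfusion to remove a modest share, well short of half. Drug can also move between ocular tissues after death, but immediate dissection on a chilled plate gives it little opportunity, and you avoid the redistribution that comes with freezing and thawing an intact eye.

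Residual vitreous or condensation from the cold plate could add weight to such a small tissue and lower the apparent concentration. To cause a twofold error, though, drug-free fluid would have to weigh as much as the retina itself, which is unlikely with the vitreous removed and the dissection done under a microscope. A deuterated standard can elute slightly apart from the analyte and experience different ion suppression, but your matrix-matched calibrators address that, and the recovery controls cover extraction losses.

The assay will combine bound, sequestered and free drug. That would matter if your threshold were a free concentration at the receptor, but you have defined it as total retinal drug, which is what you are measuring.

I would expect the group means to lie within a few tens of percent of the true concentrations at those times, perhaps slightly low. That range is a judgment, but I am quite confident that the collection error will fall inside your twofold allowance. Go ahead with the protocol as written.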